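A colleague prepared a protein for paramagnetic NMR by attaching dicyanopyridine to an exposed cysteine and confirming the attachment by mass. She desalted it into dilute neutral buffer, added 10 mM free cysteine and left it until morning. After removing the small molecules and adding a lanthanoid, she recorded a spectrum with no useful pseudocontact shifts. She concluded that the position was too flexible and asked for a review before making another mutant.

Spectra like this can arise when the metal-binding site never forms. Cysteine must condense onto both nitriles, and it does so far less readily than related cyanopyridine chemistry implies. With dilute cysteine, expect little reaction in salt-free buffer and roughly one addition when salt is present. Her mass check preceded this step, so it cannot show that the tag was finished.

She should keep the mutant and treat metal-free conjugate, at 50 µM, with both 0.5 M cysteine and 300 mM NaCl. The mixture should also contain 50 mM Tris-HCl and 10 mm TCEP, adjusted to pH 7.5, and stand for half an hour at 25 °C.

Because proteins may differ in their response to salt, she should confirm a further 208 Da over the conjugate before desalting. She can then quantify it at 280 nm, allowing an extra 6850 M⁻¹ cm⁻¹ for the tag, and add about 0.6 equivalents of lanthanoid. Flexibility becomes worth investigating if a fully converted sample still gives no shifts.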